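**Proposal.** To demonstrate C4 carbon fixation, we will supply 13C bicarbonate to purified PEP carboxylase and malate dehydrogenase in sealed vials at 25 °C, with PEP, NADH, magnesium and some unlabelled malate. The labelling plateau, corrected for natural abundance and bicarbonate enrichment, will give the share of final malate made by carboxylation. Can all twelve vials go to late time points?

**Review.** Attributing a whole signal to one source inflates it if a second source exists, as when an iron assay counts dissolved iron as nanoparticles. In leaves, a malate plateau is only an upper bound on the photosynthetic pool, probably because other malate labels slowly. Results there vary, so one checks it against 100 minus the intercept from regressing unlabelled malate on unlabelled aspartate, in percentages, over the first 20 s.

That problem requires additional metabolism, and your vials contain just two purified enzymes. Label can enter malate only through the carboxylation that you want to measure, so the plateau means what you say it does. No early series is needed. Put four vials at each of three late times, and average the corrected plateau values.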